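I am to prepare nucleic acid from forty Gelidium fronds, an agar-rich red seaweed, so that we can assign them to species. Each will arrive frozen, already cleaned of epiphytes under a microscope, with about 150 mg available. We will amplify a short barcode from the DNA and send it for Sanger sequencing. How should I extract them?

Amplifying a hitchhiking alga would be the obvious worry, but the cleaning deals with that.

My habit with gummy tissue is CTAB, a lengthy treatment, and slow methods can squander a molecule that decays during handling. RNA from agar producers is such a case: quick guanidine lysis and a column recover roughly four times as much or more, probably in part because RNases are stopped sooner.

That race requires RNA to be my target, though. I want DNA, which RNases leave alone, and EDTA in the buffer restrains DNases. A barcode PCR also needs only nanograms.

So I'll use ordinary CTAB lysis at 60–65 °C, extract with chloroform, precipitate with isopropanol, wash in 70% ethanol and set up the PCRs.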